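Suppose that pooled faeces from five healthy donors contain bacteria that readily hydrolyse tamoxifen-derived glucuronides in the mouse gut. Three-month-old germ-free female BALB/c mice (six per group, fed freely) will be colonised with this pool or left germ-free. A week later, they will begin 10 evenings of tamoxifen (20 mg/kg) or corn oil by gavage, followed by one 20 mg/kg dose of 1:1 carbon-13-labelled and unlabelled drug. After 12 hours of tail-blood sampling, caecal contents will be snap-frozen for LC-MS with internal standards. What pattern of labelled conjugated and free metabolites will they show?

The liver converts tamoxifen to metabolites such as 4-hydroxytamoxifen and endoxifen, glucuronidates them and exports them in bile. In the caecum, bacterial β-glucuronidases remove the sugar and release the free compounds. Carbon-13 leaves this chemistry essentially unchanged and identifies material from the final dose.

Repeated gavage could disturb drug handling if it made the mice ill, but ten daily doses are routine, 20 mg/kg is generally tolerated, and all groups receive the same handling. Mild stress might shift total amounts, but it would not supply germ-free mice with the missing bacterial enzymes.

Germ-free caecal contents will therefore retain more labelled glucuronides, with a low ratio of free to conjugated metabolites. Colonised mice will show much less glucuronide and a greater share of free 4-hydroxytamoxifen and endoxifen, although absolute free concentrations may rise less because these compounds can be reabsorbed. The contrast should appear after either pretreatment. Labelled and unlabelled forms will be near 1:1 after corn oil, while tamoxifen-pretreated mice will carry extra unlabelled material from earlier doses.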